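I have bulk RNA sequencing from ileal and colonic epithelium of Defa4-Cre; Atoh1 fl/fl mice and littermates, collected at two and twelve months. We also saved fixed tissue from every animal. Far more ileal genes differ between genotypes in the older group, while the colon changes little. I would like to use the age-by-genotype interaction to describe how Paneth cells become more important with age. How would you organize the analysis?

Establish which cells are missing at each age before interpreting that interaction. This cross can model Paneth ablation in young adults yet lack small intestinal secretory cells broadly in later life. Your interaction may therefore compare two different lesions, and bulk sequencing will report vanished cells as downregulated genes.

1. Write down the driver's intended target, Paneth cells, and then the lineages that require Atoh1, which also include goblet and enteroendocrine cells. The longer list is the possible late phenotype wherever the driver is active.

2. Set expectations for each region. At twelve months, expect mutant ileum to consist largely of enterocytes. Colon should retain colonocytes, goblet, enteroendocrine, and tuft cells, and normally has no Paneth cells.

3. Inspect Lyz1, Muc2, and Chga expression by age. Examine Dclk1 separately, because ileal tuft cells can develop without Atoh1. Their survival does not show that other lineages are intact.

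4. Most importantly, stain the saved tissue for lysozyme, MUC2, chromogranin A, and DCLK1. Count cells per crypt-villus unit against controls of the same age. Each mouse's colon supplies a positive control for the last three stains, and control ileum supplies one for lysozyme. Add intermediate ages if you need to locate the transition.

5. Name each contrast for the cells actually lost. Young mutants with other lineages intact support Paneth claims. Old mutants with broad loss show what happens when small intestinal secretory cells disappear while colonic ones remain.

6. Corroborate Paneth claims independently, for example with a Cre-activated ablation allele. Killing recombined cells should leave no mutant clones.

The evidence for this progression is limited, qualitative, and drawn from mice with excess TNF, so timing and completeness may differ in yours. Gradual accumulation of crypts with recombined stem cells is a plausible but untested explanation.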